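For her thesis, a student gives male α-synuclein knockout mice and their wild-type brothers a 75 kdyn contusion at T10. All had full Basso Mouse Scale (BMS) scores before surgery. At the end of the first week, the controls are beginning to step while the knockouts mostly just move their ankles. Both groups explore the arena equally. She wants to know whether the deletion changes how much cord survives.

**Why can she not conclude that the knockouts lost more tissue?**

The deletion alters dopamine release, and injury probably makes stepping more dependent on dopamine. Knockouts can lag by roughly two points even with better axon sparing. Neither normal exploration nor shams exclude this.

**What should she add?**

On days 7 and 14, she should score both genotypes, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) to bypass release, and have the same blinded raters rescore 15 minutes later. She should compare post-minus-pre changes between genotypes and note who reaches plantar stepping (BMS of at least 4). Because the approach has little validation, she should include randomized vehicle groups and measure movement for 10 minutes with and without drug. Her recovery curve uses only drug-free scores.

**What would brief improvement in knockouts alone mean?**

With activity unchanged, it would suggest that surviving circuits lack drive, without proving dopamine deficiency. Tissue protection still requires axon and neuron counts out to about 600 µm from the epicentre.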